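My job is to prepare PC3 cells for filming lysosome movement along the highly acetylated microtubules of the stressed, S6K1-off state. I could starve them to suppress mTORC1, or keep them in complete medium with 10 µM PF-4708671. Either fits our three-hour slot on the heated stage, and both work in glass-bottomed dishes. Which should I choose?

The second route relies on a selective tool changing only its advertised target. Because a protein's roles lean on common parts, such tools often take away something extra. One influenza polymerase mutant, meant just to lose RNA cap binding, also loses a host partner, which probably explains some of the faster movement attributed to cap binding.

For me, the extra casualty could be S6K1's support of acetylation. I'd be filming poorly acetylated tracks and calling them stressed.

In fact, the two treatments leave different proteins behind. Both stop catalysis, but stress takes phosphate off Thr389 and PF-4708671 builds it up. In PC3 cells the drug reduces acetylated tubulin with dose and time, possibly because acetylation relies on dephosphorylated S6K1. Stress generally increases it.

I'll starve the cells. Since phospho-S6 alone can't tell these states apart, I'll blot a sister dish for phospho-Thr389 and acetylated tubulin too, with their totals, and film only once both phosphorylation signals are down and acetylation is up against fed controls.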